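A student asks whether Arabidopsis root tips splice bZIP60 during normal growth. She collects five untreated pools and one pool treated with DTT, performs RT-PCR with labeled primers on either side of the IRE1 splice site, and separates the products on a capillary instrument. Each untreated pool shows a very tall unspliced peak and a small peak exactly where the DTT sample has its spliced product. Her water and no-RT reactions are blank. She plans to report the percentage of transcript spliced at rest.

**Question 1. Do these traces establish resting IRE1 activity?**

They do not. Entirely unspliced bZIP60 template can give a small, repeatable PCR product at the spliced position, probably because of the double hairpin at the splice site. Her blanks contain no amplifiable unspliced template, so they cannot reveal it. The extra signal hardly affects the DTT sample, but it could be the whole peak in untreated roots.

**Question 2. What must she add to find out?**

She needs replicate reactions on genomic DNA, which contains no spliced molecules. These should approximately match her samples' unspliced template input, use identical primers, polymerase and cycling, and share the same capillary run. Their spliced-position signal is the background to subtract. If available, cDNA from an IRE1 double mutant also covers artifacts of reverse transcription. She should set a threshold, such as the background mean plus three standard deviations, then confirm that the mutant corrects to about zero and the DTT pool is clearly positive.

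**Question 3. What number should she report?**

That depends on whether both peaks respond linearly in a template dilution series. If they do, she calculates f = S / (S + U) from the spliced and unspliced molar signals, assigning half of any slower, probable heteroduplex peak to each form. With b as the same fraction for genomic DNA, percent spliced is 100 × (f − b) / (1 − b).

If the unspliced peak saturates, any percentage is inflated. She should instead process about 1 to 1,000 copies of in vitro transcribed spliced RNA like her samples and fit area against copies over the linear range. Copies per microgram equal N × D / m − B, with N the interpolated copies, D the cDNA dilution factor, m the micrograms of RNA and B the genomic background in matching units.

Pools below threshold are reported as "no splicing detected above background," which leaves lower activity possible.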